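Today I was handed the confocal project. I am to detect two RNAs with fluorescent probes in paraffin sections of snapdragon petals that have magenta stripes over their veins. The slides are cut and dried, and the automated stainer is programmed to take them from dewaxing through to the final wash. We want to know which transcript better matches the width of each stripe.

I need stripe edges for each section, and surface photographs won't transfer accurately to shrunken slices. But these slides may still be magenta: snapdragon pigment can last through embedding, then vanish during the steps the stainer performs.

So I'll hold off loading them and look in brightfield, since retention is only a qualitative observation. If stripes show, I'll photograph every section through its wax at fixed camera settings and verify the files. At the confocal I'll collect transmitted light too, align on cell walls, and compare each RNA with that section's own stripe.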